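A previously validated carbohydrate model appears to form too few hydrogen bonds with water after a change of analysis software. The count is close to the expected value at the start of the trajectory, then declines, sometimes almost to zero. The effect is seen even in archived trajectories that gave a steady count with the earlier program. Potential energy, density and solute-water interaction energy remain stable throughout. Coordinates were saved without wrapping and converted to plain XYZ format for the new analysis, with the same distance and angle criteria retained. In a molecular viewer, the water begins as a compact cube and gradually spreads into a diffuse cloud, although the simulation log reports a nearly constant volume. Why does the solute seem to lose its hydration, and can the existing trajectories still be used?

The new analysis is almost certainly ignoring periodic boundaries, and your trajectories are still usable. Plain XYZ has no standard place for box dimensions. As the original neighbors diffuse away, they are replaced by periodic images of waters whose unwrapped coordinates lie far from the solute, so the program misses those bonds. The spreading cloud is just normal diffusion displayed without wrapping.

To recover the counts:

- Retrieve the box dimensions from the original trajectories or logs. For constant-pressure runs, use each frame's own box, because small errors multiply for waters several box lengths away.

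- Reconvert to a format that retains the cell, such as DCD or NetCDF, and supply a topology.

- Enable minimum-image treatment for both distances and angles. If the program cannot do this, make the solute whole, center it, and wrap intact waters around it first, for example with autoimage in CPPTRAJ.

Test one late frame before processing everything. Its count should match the earlier program's, and any small remaining difference probably reflects atom selections or angle conventions. If only volumes survive, their cube roots give the edges of your cubic box, provided they were logged for the saved frames. An average box is an approximate last resort.

Keep the unwrapped originals, since they are what you need for diffusion coefficients.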